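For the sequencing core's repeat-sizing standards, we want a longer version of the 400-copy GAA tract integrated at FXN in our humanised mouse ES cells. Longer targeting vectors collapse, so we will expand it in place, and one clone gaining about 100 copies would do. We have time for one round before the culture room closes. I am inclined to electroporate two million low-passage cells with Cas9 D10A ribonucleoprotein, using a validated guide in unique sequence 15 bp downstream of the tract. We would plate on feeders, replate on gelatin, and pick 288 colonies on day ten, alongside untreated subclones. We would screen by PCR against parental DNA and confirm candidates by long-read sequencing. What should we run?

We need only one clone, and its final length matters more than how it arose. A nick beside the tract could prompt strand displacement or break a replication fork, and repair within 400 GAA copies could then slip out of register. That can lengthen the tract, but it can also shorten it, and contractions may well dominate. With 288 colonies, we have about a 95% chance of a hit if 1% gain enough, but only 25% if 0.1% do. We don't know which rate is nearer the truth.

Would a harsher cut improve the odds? It might, and sparing the tract is only useful if the gentler treatment also lengthens it. We could argue either way from mechanism, and the answer had to be found by trying both enzymes. Beside a long GAA tract at FXN, a single nick tends to produce no expansions. Wild-type Cas9 leaves most tracts intact and gives gains of the size we need in roughly 3% of clones. That figure is uncertain and other labs have had mixed results, so our own screen must confirm it.

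We should use wild-type Cas9 ribonucleoprotein with the same validated guide, keeping the plating schedule and all 288 picks. At that rate we would expect eight or nine candidates, and any shortened clones can simply be discarded. PCR beside parental DNA and the untreated subclones will show whether cutting has produced longer bands in our line. We will keep a clone whose long reads show about 500 uninterrupted copies, checking its flanks for the small indels that cutting often leaves.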